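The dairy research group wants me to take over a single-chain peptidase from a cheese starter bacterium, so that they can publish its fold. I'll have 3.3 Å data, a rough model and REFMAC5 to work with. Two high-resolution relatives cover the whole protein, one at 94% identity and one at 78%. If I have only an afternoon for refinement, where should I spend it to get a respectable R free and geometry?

I should turn riding hydrogens off, leave the weight automatic, and spend the afternoon on restraints. My instinct is to keep hydrogens because they need no parameters of their own. But in REFMAC5, a single chain at worse than 3 Å usually ends up about half a percentage point worse in R free with them. MAKE HYDROGEN NO goes into every script. Scanning weights would be a poor use of time, as hand-picked values usually finish slightly behind.

The 94% relative is my reference, since one at 78% usually does worse than plain jelly-body refinement. I'll call ProSMART with `-restrain_all -side -sigmatype 0`, then do 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Next comes a fresh 20-cycle job with RIDG DIST SIGM 0.01 and the external restraints gone.

That sequence is the most frequent winner, though short of a majority, so I'll have LORESTR try the alternatives. The group will get whichever model has the lowest Q-score, balancing R free against MolProbity percentile.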